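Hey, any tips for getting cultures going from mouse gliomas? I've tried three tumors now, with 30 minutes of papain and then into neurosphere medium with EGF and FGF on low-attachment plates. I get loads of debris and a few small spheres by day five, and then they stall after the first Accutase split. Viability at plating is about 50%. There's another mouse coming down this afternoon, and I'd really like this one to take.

My best bet is that the cells are starting out damaged and surrounded by dead tissue and myelin, then getting split too early. For today, I'd digest more gently, clean up the prep and plate half on laminin.

1. Dissect straight into cold HBSS, and trim away necrotic, bloody and normal tissue. Mince to about 1 mm.
2. Digest in activated papain, about 20 U/mL, with 100 U/mL DNase I for 15 minutes at 37°C, extending only if the pieces stay firm. Stop with ovomucoid.
3. Triturate about ten times with a P1000, avoiding bubbles and accepting small clumps. Strain at 70 µm and spin at 300 g for five minutes.
4. Remove myelin by spinning in 30% isotonic Percoll at 700 g for ten minutes with the brake off, then wash the pellet. For a tiny sample, just wash twice. Aim for viability above 70 to 80%.
5. Plate around 100,000 live cells/mL in DMEM/F12 with N2, B27 without vitamin A, fresh EGF and FGF2 at 20 ng/mL each, and 2 µg/mL heparin. Put half in suspension and half on tissue culture plastic coated with 10 µg/mL laminin. Start coating now, as it needs about three hours at 37°C.
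6. Change the adherent medium once cells attach, and half-feed both cultures every two to three days.
7. Wait until spheres reach 100 to 200 µm, often 10 to 14 days. Use Accutase for about five minutes, split no harder than 1:2, and keep a quarter of the old medium. Adding 10 µM Y-27632 at plating and splitting may help survival.

If viability is good but growth still stalls, suspect the medium. PDGF-driven or OPC-like tumors often do better with 10 to 20 ng/mL PDGF-AA, so include a well today if that fits. If only the laminin culture grows, just keep it adherent.

As insurance, slow-freeze some minced tumor in 10% DMSO for another attempt or for orthotopic passage, if your protocol covers it.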